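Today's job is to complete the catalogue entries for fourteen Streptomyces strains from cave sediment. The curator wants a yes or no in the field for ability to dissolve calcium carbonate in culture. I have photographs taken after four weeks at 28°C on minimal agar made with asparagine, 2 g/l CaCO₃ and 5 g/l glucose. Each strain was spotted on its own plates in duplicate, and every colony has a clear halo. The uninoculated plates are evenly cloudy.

Is this one medium enough to answer the curator? With cave Streptomyces, glucose in minimal agar can suppress clearing, so a strain without a halo would need testing on the sugar-free version before I entered a negative. That problem hides dissolvers, though, and all fourteen of these cleared. There is no negative that could be mistaken, and a sugar-free plate could not change any answer.

I can read the photographs in the ordinary way. I'll match each label to its accession number, confirm that the duplicates agree, and use the cloudy uninoculated plates as evidence that the medium did not clear by itself. Then I'll enter yes for each strain and attach its images.

The conditions field will give the medium, including its glucose and its asparagine nitrogen source, along with the temperature and incubation time. I'll keep the wording to dissolution in culture, since halos don't establish what the strains did in the sediment. No new plates are needed, and the entries can go back today.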